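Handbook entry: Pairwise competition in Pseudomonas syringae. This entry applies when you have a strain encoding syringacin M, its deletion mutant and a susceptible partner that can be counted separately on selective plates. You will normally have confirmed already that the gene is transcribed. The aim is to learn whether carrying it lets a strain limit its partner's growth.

1. Grow each 1:1 mixture on filter discs on calcium-supplemented King's B for 16 hours at 28°C to establish both partners.
2. Dry the discs for four hours at 33% relative humidity, because drying releases the bacteriocin. Mitomycin C boosts transcription but probably leaves the protein trapped.
3. Move them, unrinsed, onto fresh plates until hour 48, because suppression emerges during regrowth.
4. Calculate log10(susceptible CFU with mutant / susceptible CFU with producer), which allows for deaths from drying itself. Expect positive values, with undried controls near zero.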